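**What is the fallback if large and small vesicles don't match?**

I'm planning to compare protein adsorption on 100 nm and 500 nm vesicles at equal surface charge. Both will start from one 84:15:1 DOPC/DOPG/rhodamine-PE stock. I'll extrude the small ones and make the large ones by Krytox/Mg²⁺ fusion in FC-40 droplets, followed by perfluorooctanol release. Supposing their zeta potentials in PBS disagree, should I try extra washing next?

**Best answer**

Only one of your samples goes through a separation in which a whole phase is thrown out. If getting through that step depends on what a component is, a common stock won't guarantee a common product. Genome software offers an example: FALCON-Phase, which separates parental chromosome copies, silently drops sequence ends that fail to align. What survives makes the copies look more alike than they are.

Your selective step is droplet fusion and release. It retains DOPC and rhodamine-PE only about a third as well as DOPG, probably through losses to the oil. You couldn't guess this from charge, since the dye is anionic too. Expect over twice the intended DOPG, and about −30 mV against −18 mV. A charge effect on adsorption could then pass for a size effect.

Washing won't put DOPC back, so reformulate the large vesicles:

- Run LC-MS with internal standards on the stock and a pilot product. Each lipid's final/initial signal, normalised to DOPG, is its retention r.
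- For target fractions t, start from xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). This should give around 5.5% DOPG.
- Make batches at 4%, 6% and 9%, as the correction hasn't been validated. Watch the yield, which may fall.

Choose among them by repeating the LC-MS. Matching zeta potentials alone won't prove matching composition, because leftover Krytox or Mg²⁺ could move the reading.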